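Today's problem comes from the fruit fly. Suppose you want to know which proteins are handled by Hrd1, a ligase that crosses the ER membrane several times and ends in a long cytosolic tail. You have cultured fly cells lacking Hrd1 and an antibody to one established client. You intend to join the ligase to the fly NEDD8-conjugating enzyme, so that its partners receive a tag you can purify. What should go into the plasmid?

Most of you would remove the RING and preserve everything else. That can give you a protein that is present on a blot and labels next to nothing. A short cytosolic piece, meanwhile, can sometimes tag even a membrane-anchored client.

So make three plasmids, all without the RING. One carries the smallest tail region that might bind clients or their ubiquitin chains. Another extends it through the neighboring binding region. The third carries the whole remaining ligase.

Put each into the deficient cells with tagged NEDD8, alongside unfused Hrd1. Confirm expression, and then ask two questions. Do total conjugates rise above baseline? Does your established client become modified? Only a construct that earns two yeses goes to mass spectrometry, and you should send two if you can. Verify the resulting candidates with intact Hrd1.

This advice comes from limited evidence on mammalian AMFR, and the fly protein may rank differently. A free tail could also overlook clients recognized inside the bilayer. You find out by measuring transfer.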